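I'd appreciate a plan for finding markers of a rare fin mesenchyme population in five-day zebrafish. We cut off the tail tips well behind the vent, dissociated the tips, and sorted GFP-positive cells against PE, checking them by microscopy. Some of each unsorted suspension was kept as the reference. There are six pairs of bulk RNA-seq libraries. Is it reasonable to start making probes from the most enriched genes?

Yes, rank by enrichment and start at the top, after the usual quality checks.

I would answer differently for cells sorted from entire larvae and compared with whole-animal RNA. At this age, digestive cells can slip through a GFP-versus-PE gate and pass inspection, either because they autofluoresce or because the reporter is faintly active in them. Their enormously abundant, organ-specific enzyme transcripts can then fill the highest ranks and leave true markers far below. You dissociated only tail tips cut behind the vent. Pancreas, liver and intestine never entered either sample, so you have no reason to skip your best hits on that account.

Here is how I would proceed.

1. Check library depth and mapping, and confirm that sorted and unsorted samples separate in a principal component plot. Drop genes with too few reads to estimate reliably.
2. Fit a differential expression model with terms for preparation and fraction, so that each sort is compared with its own suspension.
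3. Keep enriched genes with an adjusted P value below 0.05, and sort them by shrunken log fold change. Favour those that rise in all six pairs.
4. Verify that the reporter transcript and any established markers of the population are enriched. Bear in mind that genes shared with neighbouring fin cells may show little change despite being expressed in yours.
5. Mark heat-shock and immediate-early genes, since cutting, dissociation and sorting can induce them. Give them lower priority, but check an interesting candidate before rejecting it merely for resembling one.
6. Make probes for the best dozen or so new genes, and perform in situ hybridization on uncut five-day larvae. Compare each pattern with the reporter.

Some probes will be faint or will also label adjacent cells, as in any marker search. Replace those with the next genes in order.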